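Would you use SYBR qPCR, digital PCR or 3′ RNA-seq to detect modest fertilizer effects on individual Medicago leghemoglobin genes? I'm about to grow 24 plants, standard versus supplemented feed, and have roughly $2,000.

I'd use SYBR qPCR. With twelve plants per treatment, biological variation will matter more than instrument precision, and extraction, reverse transcription and qPCR should fit in roughly $1,000 to $1,500. If the standard deviation between plants is about half a cycle, you can expect to detect changes of around 1.5-fold.

Before sowing, check your standard feed for nitrate. Even 0.5 mM, which permits nodulation, can roughly halve leghemoglobin transcripts in Lotus in the short term, so your baseline could already be repressed. Medicago on continuous feed may differ. For the full nitrate effect, grow inoculated controls without nitrogen and make standard feed a third treatment (eight plants each). Two groups suffice if you only want the supplement's added effect.

The main job is telling the similar leghemoglobin paralogs apart. Design primers in the 3′ UTRs, check them against the whole family, and confirm 90 to 110% efficiency. Sequence each product too, because one melt peak doesn't prove one gene. You can do this on spare nodules while the plants grow.

Randomize the pots and harvest nodules at the same age and time of day, recording their mass and color, since fertilizer can alter nodule development. Use about 500 ng of DNase-treated RNA per cDNA reaction, run duplicates with all 24 samples for each gene on one plate, and normalize to two or three references that are stable across all feeds.

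Digital PCR is better for a scarce paralog, but needs equally specific primers. Choose 3′ RNA-seq if you also want the wider nodule response and can get a quote under about $70 per sample, bearing in mind that assigning reads to paralogs depends on good 3′ annotation. Keep spare RNA so that either remains possible.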